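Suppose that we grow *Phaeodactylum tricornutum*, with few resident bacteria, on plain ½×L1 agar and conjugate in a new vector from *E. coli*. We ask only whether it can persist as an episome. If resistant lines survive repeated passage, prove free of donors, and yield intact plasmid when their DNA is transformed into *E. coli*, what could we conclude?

The recipients spend days under conditions that may shape their later performance. Such influences can outlast a move to the test setting: mice housed alone before watching others learn a fear can later freeze less themselves, for unknown reasons. In this diatom, growth with 5% LB roughly doubles both harvest and exconjugants per cell, even with a few bacteria present, so plain plates probably cost colonies.

To mislead us, however, that loss would have to enter the conclusion, and ours uses no colony count. Recovering intact plasmid from passaged, donor-free lines means the same however many lines arose. Conclude that the vector can persist as an episome, without repeating the work on LB-grown cells.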